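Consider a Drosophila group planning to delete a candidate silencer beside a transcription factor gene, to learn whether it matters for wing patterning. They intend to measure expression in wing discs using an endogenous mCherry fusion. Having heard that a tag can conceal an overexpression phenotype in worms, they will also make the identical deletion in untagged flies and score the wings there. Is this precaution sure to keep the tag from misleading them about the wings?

Yes. Flies that carry no tag cannot have a defect concealed by one. The deletion may still leave the wings normal, but mCherry will have played no part in that result.

The precaution comes from C. elegans, where removing both microRNA sites from lin-28 retards development. With GFP on the protein's C-terminus, the same edit raises fluorescence severalfold and causes no apparent defect. The tagged parent looks healthy but has slightly less LIN-28 activity, most likely because the fusion is a weaker protein. A fly factor joined to mCherry may or may not behave similarly, and scoring wings blind in both mutants and both parents will tell. A milder defect in the tagged mutant indicates masking.

For expression, divide mutant fluorescence by that of the tagged parent in matching disc regions at the same stage. This ratio describes only the fusion, so check by RT-qPCR that the deletion changes mRNA similarly in both backgrounds. Compare a direct target in the parents as well. The group should build both lines and judge the silencer by the untagged wings.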